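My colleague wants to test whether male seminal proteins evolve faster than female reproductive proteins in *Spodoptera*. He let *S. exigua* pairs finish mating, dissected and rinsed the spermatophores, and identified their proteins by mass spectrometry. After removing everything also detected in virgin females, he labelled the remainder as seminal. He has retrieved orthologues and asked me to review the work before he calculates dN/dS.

The evolutionary comparison depends on assigning each protein to the correct sex, and this collection cannot ensure that. Every spermatophore formed against female tissue. Proteins she secretes only upon mating could survive both the rinse and the filter, and so be labelled male. Meanwhile, the filter removes real seminal proteins that both sexes make. If those shared proteins are more conserved, their loss will make the seminal class appear to evolve faster. The size of these errors is unknown.

I recommend rebuilding the list from spermatophores finished outside the female. Dissection is unnecessary for this, because an *S. exigua* male carries on to completion after his mate is taken away.

1. Set up virgin pairs during the dark period and watch for coupling.
2. Allow five minutes, then ease the moths apart without injuring his genitalia.
3. Keep him alive, alone and in a clean container while production continues.
4. Use the first few pairs to learn how long this takes and how often it succeeds. Note when growth ceases, and check the bulb, neck and filling against specimens dissected straight after mating.
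5. Lift off complete, undamaged spermatophores with clean forceps.
6. Snap-freeze after a uniformly brief delay, and extract with protease inhibitors.
7. Permit semi-tryptic matches in the search, using virgin accessory glands as the reference before transfer.

He should not reject a sample as contaminated merely because it contains cleaved proteins. Cleavage also happens in externally formed spermatophores, which implicates proteases from the male himself.

The biochemical support is limited to immunoblots of one protein, and five minutes of contact could leave female traces. He should compare the new list with his existing data and with virgin tracts of both sexes. He can then calculate dN/dS for male, female and shared proteins separately, and check whether uncertain assignments change his conclusion.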